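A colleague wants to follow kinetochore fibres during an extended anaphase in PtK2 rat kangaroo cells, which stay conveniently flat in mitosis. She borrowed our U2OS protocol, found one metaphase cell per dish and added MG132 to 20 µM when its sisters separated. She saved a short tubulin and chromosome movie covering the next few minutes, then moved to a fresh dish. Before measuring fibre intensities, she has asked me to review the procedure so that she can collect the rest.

A cell's fate in these movies depends on its lead time, which is the time of anaphase onset minus the time of drug addition. That interval must match the drug's lag in the particular cell type. If inhibition arrives too early, securin survives and the cell stays in metaphase. If it arrives too late, cyclin B is lost and the cell exits.

Her procedure fixes the lead time at zero. This suits U2OS and RPE1, but Drosophila S2 cells need roughly 30–60 minutes, an estimate based on few cells. Neither timing can be assumed for PtK2, and her short clips cannot distinguish arrest from an ordinary anaphase. I recommend finding the window before she collects more.

She should mark many metaphase cells in drug-free medium, without picking out those about to divide, and acquire one baseline round. She should then add MG132 to 20 µM without waiting for separation, record the time and leave it in. Rounds about five minutes apart will cover many positions. All need following for at least an hour, even if the first cells exit, and she should allow at least two hours overall.

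Next she should plot each outcome against lead time and locate the interval between normal exit and the point when anaphases cease. If it lies near zero, her single-cell routine can stand. If it lies well above zero, she should keep dosing cohorts and select the cells that separate within it.

A held cell should keep its chromatids apart and condensed, without reforming nuclei, long after controls finish. Adding 10 µM RO-3306 after 30–60 minutes of arrest should release it almost immediately. She should classify cells from complete movies, since they may return to a metaphase-like arrangement, and measure fibres before that happens. Because Cdk1 remains active, she also needs untreated anaphases for comparison.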